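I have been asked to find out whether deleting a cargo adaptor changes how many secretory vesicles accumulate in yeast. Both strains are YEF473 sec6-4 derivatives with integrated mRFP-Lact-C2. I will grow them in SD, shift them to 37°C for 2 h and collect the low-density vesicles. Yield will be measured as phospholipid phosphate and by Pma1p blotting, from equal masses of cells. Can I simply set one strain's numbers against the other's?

The obvious first move is to divide the mutant's yield by the parent's. Does SD spoil that? It would matter if I were reading exposed phosphatidylserine from Lact-C2 fluorescence, because SD-grown vesicles lacking that lipid still give roughly two-thirds of the parental signal. I would then want rich medium and a cho1Δ control. But my readouts are phosphate and a blot, and the probe's fluorescence enters neither. I will normalize both to cell mass, repeat with independent cultures and compare the yields directly.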